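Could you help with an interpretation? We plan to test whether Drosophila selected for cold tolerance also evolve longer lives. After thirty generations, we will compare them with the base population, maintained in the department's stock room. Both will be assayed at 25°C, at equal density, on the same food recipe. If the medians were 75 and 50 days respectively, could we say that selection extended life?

You would be letting one separately housed population stand for normal, without having checked its health. When such a standard has a defect of its own, the defect gets built into the conclusion. Fungal geneticists face this with a common Neurospora mating partner that, probably through a broken gene, hardly mutates duplicated DNA as other strains do. Treating it as typical gives too low a mutation rate.

Your base population could be setting the bar too low as well. Healthy flies can reach medians of 70–90 days, so I would be more curious about the 50. Nora virus often persists without symptoms and probably shortens life, enough to give uninfected flies an apparent advantage of 30–60%, though that size rests on thin evidence. You could mistake escape from infection for evolution.

Test every population by RT-qPCR, using adults at least three weeks old. Treat embryos from all of them with 3% bleach for three minutes, followed by two one-minute rinses. Let fresh food restore their bacteria, and never equalize them with droppings from untested flies. Retest the offspring, handle them apart from the stock room's flies, and check each aged cohort for reinfection. Consider an evolutionary explanation only for the gap that remains.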